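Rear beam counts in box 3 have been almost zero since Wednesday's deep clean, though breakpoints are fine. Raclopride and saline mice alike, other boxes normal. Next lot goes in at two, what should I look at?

Look first at whether the rear beam's emitter and detector were knocked out of line or refitted at the wrong height during the clean. With one box affected in both groups and normal breakpoints, this is almost certainly hardware. Compare it with a good box, then realign and tighten the brackets. If these beams count rearing, a bar set one notch too high would miss nearly everything.

Next, check for a loose, damp or swapped connector, and dry and reseat it with the power off. Then look for cleaner film on the lenses or wall, or a panel or tray refitted across the beam. Wipe with a water-dampened lens tissue and dry.

To tell these apart, open the input test screen and pass a pen through the beam. If it always reads blocked, suspect alignment, an obstruction or an unpowered emitter. If another channel responds, the plugs are swapped. If it counts the pen normally, suspect height. If it stays dead, try a working sensor and cable.

If it isn't fixed by two, run the mice in their usual box anyway, since the breakpoints are still usable, and film them if you need the activity measure. Mark box 3's rear counts since Wednesday as missing, so the zeros don't enter your raclopride comparison.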